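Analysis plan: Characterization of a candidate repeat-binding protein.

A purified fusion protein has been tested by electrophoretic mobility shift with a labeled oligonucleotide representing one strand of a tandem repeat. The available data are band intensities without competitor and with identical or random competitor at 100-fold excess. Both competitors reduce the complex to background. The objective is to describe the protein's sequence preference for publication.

Competition was tested at one high dose, with only one strand as probe. With limiting protein and saturating probe, the remaining signal is approximately 1/(1 + x/r), where x is fold excess and r is the competitor's dissociation constant (Kd) divided by the probe's. Equal and tenfold weaker competitors would leave about 1% and 9%, and both could look like background. The complementary strand remains untested.

We will therefore measure both strands, the duplex and matched scrambles directly by surface plasmon resonance, at equal, low DNA density. Repeat number will vary at constant length, since one copy may bind poorly. Twofold protein steps from 50 to 800 nM will be adjusted to bracket each Kd.

Equilibrium responses will be fitted to R = Rmax × P/(Kd + P), where P is protein concentration. Preference will be reported as apparent Kd ratios, with lower bounds on Kd for binding too weak to fit. The tag will be tested alone. Only similar affinities will support nonspecific binding among these sequences, and until then preference will be listed as undetermined.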